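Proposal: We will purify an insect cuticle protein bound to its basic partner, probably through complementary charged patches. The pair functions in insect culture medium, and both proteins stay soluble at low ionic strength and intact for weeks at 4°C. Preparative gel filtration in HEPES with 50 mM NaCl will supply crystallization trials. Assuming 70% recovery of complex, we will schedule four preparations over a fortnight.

Review: Degradation over that fortnight is the obvious concern, but the stated stability answers it. My concern is that the yield assumes a noncovalent attachment will outlast purification. Preparative steps often remove more than intended, beginning with whatever is most vulnerable. Enzymes that harvest cells from heart tissue probably strip the dish's adhesive coating too, spoiling later harvests.

Here salt could undo the attachment by screening the patches during separation. I suspect that recovery is overestimated, and all four preparations might yield uncomplexed protein.

Please budget from a pilot. A charge-driven complex can function in medium yet require about 5 mM NaCl on a column, largely separating at 10 mM. This is documented for one pair only. Dialyze and run in 20 mM HEPES, 5 mM NaCl, pH 7.2, then step upward to find your limit. Write off any free basic partner retained by the resin, and measure co-eluting protein. Before scaling up, check for artifacts by native mass spectrometry near 5 mM ammonium acetate.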